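Systems designed to be silent often retain enough activity to affect a result. A plant hormone receptor engineered to obey a different chemical still reacts weakly to the hormone, probably because some binding persists. At high doses, a signal meant for the natural receptor trips the engineered one too.

Similarly, a high-copy T7 expression plasmid can supply working amounts of protein in bacteria that have no T7 polymerase, possibly because their own polymerase transcribes it. In neither case does removing the intended trigger guarantee zero output.

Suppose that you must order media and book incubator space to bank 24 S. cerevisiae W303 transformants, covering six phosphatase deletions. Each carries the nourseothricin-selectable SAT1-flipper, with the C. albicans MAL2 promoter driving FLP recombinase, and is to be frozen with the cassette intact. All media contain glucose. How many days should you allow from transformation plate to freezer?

The missing trigger here is maltose, and the unwanted output is recombinase, which this yeast makes even on glucose. Probably because the marker keeps being excised, the clones grow poorly in nourseothricin broth. A timetable built on overnight cultures may deliver too few cells, or mixed ones if the drug is dropped. Selective agar is known to work, so order plates and allow three to five days.

1. Streak clones and parent on YPD agar with 10 or 75 µg/mL nourseothricin, using a dose that stops only the parent.
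2. Incubate for two to three days at 28–30 °C.
3. Grow a 2 × 2 cm patch of each clone on fresh selective agar for one to two days.
4. Scrape into 15% glycerol and freeze at −80 °C.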